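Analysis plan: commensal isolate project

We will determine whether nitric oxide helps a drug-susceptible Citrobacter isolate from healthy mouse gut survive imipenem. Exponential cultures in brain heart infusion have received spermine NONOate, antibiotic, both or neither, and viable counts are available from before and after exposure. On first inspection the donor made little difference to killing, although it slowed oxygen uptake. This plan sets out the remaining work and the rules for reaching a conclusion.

The natural next move is to add more donor. We will change the medium first, because enteric cells in rich infusion may maintain proton motive force, and hence remain killable, even while respiration is inhibited.

The existing doses will be run side by side on exponential cultures grown in infusion and in minimal salts with 0.4% glucose, at equal density and aeration. CCCP, starting near 50 µM, will be tested with and without imipenem as the positive control. A valid run requires substantial killing by antibiotic and none by donor or CCCP alone.

The endpoint in each medium is log10(combined-arm survival / antibiotic-arm survival), where survival is final over initial CFU. Depolarization after 15 minutes of NO will be measured with 1 µM DiSC3(5) against untreated and depolarized references.

If both measures are larger in minimal medium, we will report medium-dependent tolerance. Protection confined to CCCP will prompt checks of dose, donor decay and detoxification. Support for this approach is limited and comes from E. coli and Salmonella, so we will replicate independently and track growth arrest as another explanation.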